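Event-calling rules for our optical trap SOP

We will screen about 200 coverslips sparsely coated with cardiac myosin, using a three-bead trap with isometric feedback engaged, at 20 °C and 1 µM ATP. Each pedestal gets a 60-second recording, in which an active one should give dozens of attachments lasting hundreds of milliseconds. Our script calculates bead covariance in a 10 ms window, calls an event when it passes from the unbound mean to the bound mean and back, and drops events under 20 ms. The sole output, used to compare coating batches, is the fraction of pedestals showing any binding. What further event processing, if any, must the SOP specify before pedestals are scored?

When a myosin binds the actin, it ties the dumbbell to the pedestal and the beads' shared thermal motion drops. Feedback then moves a trap to hold one bead in place, changing the load and possibly the attachment's lifetime. That would need attention if we were reporting displacements or kinetics. However, the added stiffness still lowers the covariance, and at 1 µM ATP the head waits in rigor long enough for us to see it.

That drop next passes through our 10 ms window, which blurs each edge by several milliseconds. An attachment lasting hundreds of milliseconds has ample time to reach the bound mean. Refining its start and end would improve the timing, but timing never enters our output.

Then we discard events under 20 ms. For a roughly exponential lifetime averaging 300 ms, that costs about 6 percent. We also lose attachments cut off by either end of the recording, and merge those separated by very short gaps. With dozens of opportunities, an active pedestal has essentially no chance of losing them all, so a missed-event correction would change no scores.

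The opposite error deserves more thought, since one false call could make an empty pedestal positive and each recording spans 6,000 window lengths. But a brief dip across a midpoint threshold doesn't qualify. The covariance must travel all the way to the bound mean and back, in an event lasting at least 20 ms, which is many bead relaxation times. Thermal noise in a properly tensioned dumbbell should rarely manage that. Finally, two myosins on one pedestal would confuse single-molecule measurements, yet that pedestal would still correctly count as binding.

We need no further event processing, and can score pedestals with the rules as written. We can be confident that the events they miss or mistime will not materially affect the comparison between coating batches.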